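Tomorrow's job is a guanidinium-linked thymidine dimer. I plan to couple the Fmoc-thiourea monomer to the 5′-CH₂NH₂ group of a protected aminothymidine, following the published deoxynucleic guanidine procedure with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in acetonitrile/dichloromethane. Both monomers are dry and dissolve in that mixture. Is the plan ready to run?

My base is an amine too, and there is only so much carbodiimide. Even a poor competitor can drain a shared pool, which may be why abundant random DNA can draw a selective protein off its labelled target.

For that to matter, TMP has to keep pace with the intended amine. Against a secondary morpholino NH it competes well enough that its adducts dominate the side products, and the cure is to replace it with a large excess of N-ethylmorpholine.

My partner, though, is CH₂NH₂, a primary amine. That is exactly the kind for which this TMP procedure is established and works. I have no reason to change the base, so I will run it with the published quantities.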